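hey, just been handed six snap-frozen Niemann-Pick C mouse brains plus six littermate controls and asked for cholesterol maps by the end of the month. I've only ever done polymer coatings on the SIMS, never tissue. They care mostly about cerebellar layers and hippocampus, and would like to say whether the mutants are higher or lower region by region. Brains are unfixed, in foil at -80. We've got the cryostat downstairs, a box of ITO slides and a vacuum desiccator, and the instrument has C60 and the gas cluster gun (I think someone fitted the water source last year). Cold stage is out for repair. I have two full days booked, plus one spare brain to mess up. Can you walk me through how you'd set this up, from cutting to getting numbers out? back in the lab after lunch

I'd use dried sections and water clusters in positive mode, so check today that the water source works. Your regions are mostly grey matter, where water boosts cholesterol ionisation and Ar/CO2 clusters can leave it nearly invisible. C60 is the fallback, but it shows grey matter well on some setups and barely on others.

1. Practise on the spare. Equilibrate for 30 minutes at -18 °C, mount with minimal OCT away from the cut face, and cut 12 µm sagittal sections at matched levels to catch both regions.
2. Thaw-mount mutant and control pairs on the conductive ITO face. Keep neighbours for histology and filipin, and store everything at -80 °C.
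3. Warm slides sealed, then desiccate for 30 minutes. Keep time under vacuum consistent, because cholesterol migrates at room temperature.
4. Spend the first morning on the spare, starting at 10 to 20 µm pixels and 1e12 ions/cm², with water clusters near 0.2 eV/u (about 20,000 molecules at 70 keV). Check m/z 369.35 in grey matter, with 184.07 for coverage. Compare C60 at matched dose, and keep water, which seems less prone to matrix effects, unless C60 shows the layers clearly better.
5. Run pairs in random order with fixed settings, logging current and repeating a reference section daily.
6. Draw regions blind from histology and export mean counts per pixel, corrected for dose. Compare each region between genotypes, with six animals per group.

Report relative signal, because myelin loss in the mutants changes both cholesterol content and ion yield. Lysosomal storage may barely shift regional means, so filipin matters. Back up any higher or lower claim with GC-MS or LC-MS on dissected regions.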